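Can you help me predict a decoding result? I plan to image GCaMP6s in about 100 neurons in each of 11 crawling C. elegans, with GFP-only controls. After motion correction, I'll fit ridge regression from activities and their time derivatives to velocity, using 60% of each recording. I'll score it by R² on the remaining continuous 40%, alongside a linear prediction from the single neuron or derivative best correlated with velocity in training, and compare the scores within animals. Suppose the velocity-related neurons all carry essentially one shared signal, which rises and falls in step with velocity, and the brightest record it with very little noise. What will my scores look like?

A population decoder gains by combining different signals or averaging away noise. Here there is one shared signal, already recorded cleanly by the brightest neurons, so additional neurons offer little of either benefit.

A misleading population advantage could still arise with clean GFP controls. If the best neuron had strongly curved or saturating tuning, a linear fit would understate its information, while ridge could combine differently shaped responses. That requires substantial nonlinearity, however, and a shared signal moving in step with velocity gives little reason to expect it.

GFP also cannot reveal the lag of GCaMP6s. Ridge can partly undo that lag by combining activity with its derivative, whereas the single-feature model must choose one. With a lag of roughly a second or two and crawling bouts lasting around ten seconds or more, the gain should be modest and concentrated at reversals. Giving the single neuron both features would identify it.

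Conversely, ridge fits about 200 weights to autocorrelated data, and some will capture drift that changes in the final 40%. Regularisation should keep this cost small, although occasional recordings may suffer noticeably.

The likeliest result is that both decoders predict velocity well, clearly above the GFP controls, with similar R² within each animal. Paired differences should cluster near zero, roughly within 0.1 and of either sign, with more variation between worms than between methods. That near tie would reflect a redundant signal carried by many neurons, any bright one of which is almost sufficient.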